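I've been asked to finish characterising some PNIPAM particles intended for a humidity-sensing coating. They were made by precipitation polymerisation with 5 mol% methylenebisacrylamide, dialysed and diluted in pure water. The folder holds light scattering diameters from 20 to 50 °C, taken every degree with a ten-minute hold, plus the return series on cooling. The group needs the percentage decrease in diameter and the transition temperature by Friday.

Can I take the hot diameter from such a leisurely scan? That goes wrong when the PNIPAM is uncrosslinked. Loose chains appear to regroup into globules whose size is set by how quickly they pass through the transition, so slow steps can conceal most of the reduction. For that material I would need a direct cold-to-hot jump at a recorded rate.

These were made with methylenebisacrylamide, though, so they are crosslinked microgels. Each is a covalent network that expels water and generally settles at an equilibrium size for each temperature. Small steps with long holds suit them, and I can use the existing files.

I'll check that the readings settled at each hold, average the repeats and plot diameter against temperature. The decrease is 100 × (1 − diameter at 50 °C/diameter at 20 °C), with the same distribution weighting at both ends. I'll take the transition from the steepest part of the curve and overlay the cooling series as the routine check on reversibility. Then I'll send both numbers, along with the medium and temperature programme.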